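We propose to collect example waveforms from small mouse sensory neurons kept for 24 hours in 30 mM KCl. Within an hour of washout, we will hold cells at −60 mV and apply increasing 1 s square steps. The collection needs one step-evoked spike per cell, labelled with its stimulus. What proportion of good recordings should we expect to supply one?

Expect nearly all of them to, though stopping at one spike initially made me hesitate. An outcome that requires only part of a system's capacity can survive a substantial loss. After this treatment, many neurons fail to fire on a slow ramp or cease firing repeatedly, yet still spike at the start of a step. The sudden onset probably recruits their remaining sodium channels before these inactivate.

That misleads only when the surviving spike is taken as evidence of normal excitability. Your cells may well be less excitable, but you ask only whether each will supply a step-evoked waveform. A cell that fires once serves as well as one that fires ten times.

Proceed as written. Raise the steps by 10 pA, save the first spike, and move to the next cell.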